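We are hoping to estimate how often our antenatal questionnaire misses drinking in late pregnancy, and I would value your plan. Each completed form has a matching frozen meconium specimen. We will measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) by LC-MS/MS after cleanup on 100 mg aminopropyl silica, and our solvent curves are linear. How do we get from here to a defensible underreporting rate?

The usual cleanup ends with one elution in ammoniacal methanol, which unfortunately frees meconium interferences along with your markers. Strong methanolic formic acid also brings impurities off with EtG. Any resulting misclassification would distort your rate, so secure the measurement first.

Put the ammonia in acetonitrile, where it releases EtS but leaves EtG and impurities bound. Then separate those with two acid concentrations. Mix reagents fresh, by volume, and keep this order, because the weaker acid is only known to spare EtG after ammonia.

1. Add deuterated standards to 200 mg meconium and homogenize in 0.5 mL methanol. Add a full 1 mL acetonitrile and centrifuge.
2. Pass 1 mL methanol and then 1 mL of 1% aqueous formic acid through the cartridge.
3. Apply the supernatant, rinse to waste with 1 mL methanol, and pull vacuum for 3 minutes.
4. Recover EtS with 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile.
5. Send impurities to waste with 1 mL of 1% formic acid in methanol, then 1 mL methanol. Dry for 3 minutes.
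6. Recover EtG in a second vial with 1 mL of 3% formic acid in methanol.
7. Dry each vial under nitrogen at 50 °C. Pooling wet eluates creates ammonium formate, which suppresses ionization.
8. Take up both residues together in 100 µL of 0.1% aqueous formic acid.

Validation is limited, so trace spiked meconium through all fractions on your cartridges, and cut back the acid wash if EtG appears there. Compare blank extract spiked after cleanup (B) with solvent standard (A), using 100 × (B/A − 1). Matrix effects beyond ±20% may persist, so calibrate in meconium.

Finally, apply cutoffs chosen beforehand. Among marker-positive specimens, report the proportion whose mothers reported no drinking, with a confidence interval, remembering that the markers are themselves imperfect evidence of drinking.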